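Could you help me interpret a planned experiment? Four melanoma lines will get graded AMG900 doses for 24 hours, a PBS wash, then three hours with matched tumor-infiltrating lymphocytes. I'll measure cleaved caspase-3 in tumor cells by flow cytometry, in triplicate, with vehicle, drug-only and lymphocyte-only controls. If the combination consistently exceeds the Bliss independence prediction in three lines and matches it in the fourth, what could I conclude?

Bliss independence predicts a combined apoptotic fraction of D + T − DT, where D and T are the background-corrected fractions for drug alone and lymphocytes alone. For example, 10% and 20% predict 28%. A consistent excess means that more tumor cells become apoptotic than independent action would explain.

One concern is that AMG900 could reach the lymphocytes. The wash removes most free drug, although some of this potent, cell-permeable compound could leach back out of the targets. Aurora inhibition mainly harms cells passing through mitosis, however, and three hours of killing depends on preformed granules and requires no division. Carryover would have to impair cytotoxic function rapidly to matter, which is unlikely. Impairment would also reduce killing, so it could not explain the excess in three lines, and there is no particular reason to invoke it for the fourth.

A second concern is that pretreatment leaves fewer targets, increasing the number of lymphocytes per tumor cell. For lines doubling every two to three days, complete arrest for 24 hours would raise that ratio by roughly 25 to 40%. With lymphocytes in excess, percentage killing should change considerably less. This could contribute to a marginal excess but is unlikely to explain a substantial one, and counts from parallel wells would show its size.

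The supported conclusion is that AMG900 pretreatment sensitizes three of the four lines to apoptosis induced by their matched lymphocytes, giving synergy by the Bliss criterion over the doses tested. In the fourth, the effects are consistent with independent action, so the combination can still kill more than either treatment alone without detectable sensitization. The experiment does not distinguish improved recognition from a lower apoptotic threshold, and it does not establish benefit under continuous dosing, when proliferating lymphocytes would also be exposed.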